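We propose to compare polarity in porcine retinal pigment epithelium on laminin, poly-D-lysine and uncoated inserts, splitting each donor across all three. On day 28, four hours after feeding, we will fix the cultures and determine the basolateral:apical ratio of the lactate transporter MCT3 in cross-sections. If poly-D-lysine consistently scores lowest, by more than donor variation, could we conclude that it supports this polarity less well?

Differences between animals are the obvious objection, but every donor contributes to every surface. I paused longer over the use of a two-sided ratio with a coating on only one side. Such ratios can be distorted when the measured substance has to leave the cells and build up in the medium. Four-hour VEGF ratios, for example, can be flat or reversed in polarized cultures, perhaps through trapping in the coating or slow apical clearance.

Both explanations require a released molecule. MCT3 is an integral membrane protein, normally basolateral, and will be measured where it sits. Nothing has to cross the coating, and the four hours are not a collection period.

The proposed result would therefore mean what it appears to mean: this transporter is less well polarized on poly-D-lysine. I recommend proceeding as written and ranking the surfaces on that ratio.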